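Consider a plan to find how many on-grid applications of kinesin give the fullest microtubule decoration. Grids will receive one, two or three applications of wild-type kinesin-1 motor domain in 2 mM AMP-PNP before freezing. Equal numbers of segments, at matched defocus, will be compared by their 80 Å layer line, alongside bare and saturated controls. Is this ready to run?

An amount is being inferred from a pattern. That can give falsely low answers wherever molecules can be present without contributing to the pattern. Mutant motors that stay attached but swing about do just this, weakening the layer line until a crowded microtubule seems thinly covered.

For that to happen here, the bound heads would have to be mobile. Wild-type kinesin-1 in AMP-PNP is a classic rigidly bound state, and applying it repeatedly changes only how many sites are filled. Differences in the line will therefore reflect coverage.

The plan can run as written. Sum the power spectra for each condition, and adopt the fewest applications that bring the line up to the saturated control.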